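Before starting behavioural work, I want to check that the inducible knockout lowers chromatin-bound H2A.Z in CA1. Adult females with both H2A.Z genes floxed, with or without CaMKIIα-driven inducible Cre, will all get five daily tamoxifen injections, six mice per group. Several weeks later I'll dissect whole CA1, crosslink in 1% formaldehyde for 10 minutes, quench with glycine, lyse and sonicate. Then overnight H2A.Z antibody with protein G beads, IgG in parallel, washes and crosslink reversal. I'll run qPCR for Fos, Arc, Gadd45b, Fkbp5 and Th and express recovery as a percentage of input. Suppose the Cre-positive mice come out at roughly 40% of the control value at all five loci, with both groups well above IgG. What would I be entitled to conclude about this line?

The obvious reading is that the knockout works: chromatin-bound H2A.Z in CA1 is about 60% lower at all five sites. Both groups received tamoxifen, percentage of input corrects for the amount of starting chromatin, and recovery well above IgG shows that the comparison rests on real signal.

A fall to 40% is also about what a good deletion might give in whole tissue. CaMKIIα-driven Cre targets excitatory neurons, while the dissection includes glia, interneurons and vascular cells that keep both genes. Any unrecombined neurons and slowly replaced histone will add to the remainder.

Could the lower signal instead reflect loss of whole nucleosomes? Input measures DNA, so it does not correct for nucleosome occupancy. But for that to explain the result, roughly 60% of the relevant nucleosomes would have to disappear at every site, across genes as differently regulated as Fos, Fkbp5 and the largely silent Th, and only in Cre-positive mice. That is far less plausible than the direct consequence of deleting both genes that encode the protein, with other H2A histones taking its place during turnover. Moreover, even if some nucleosomes were lost as a consequence, there would still be less H2A.Z bound to that DNA, which is the question being asked. An H3 ChIP would be useful for a claim about H2A.Z per nucleosome, but this validation does not depend on it.

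The straightforward reading holds. Assuming the difference is consistent across the six mice per group, I can conclude that induction in this line substantially lowers chromatin-bound H2A.Z in adult female CA1, to about 40% of control at the five loci tested. The depletion within recombined neurons is probably greater than this tissue average, and its uniformity suggests a broad loss, although I have not measured the whole genome. The line is suitable for the behavioural work, using the same dosing and interval.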